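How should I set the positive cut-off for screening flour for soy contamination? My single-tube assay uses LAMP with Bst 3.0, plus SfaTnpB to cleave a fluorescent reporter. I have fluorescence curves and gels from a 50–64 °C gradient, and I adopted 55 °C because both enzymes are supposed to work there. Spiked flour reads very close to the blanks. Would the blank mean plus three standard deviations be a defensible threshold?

Fix the temperature before calculating any threshold, because your gradient was probably centred about 10 °C too high. SfaTnpB tolerating 55 °C alone does not mean the combined assay will. It cleaves reporters repeatedly, so you can sacrifice amplification, even losing the visible ladder, to preserve its activity. Scan 42–54 °C, comparing fluorescence with blanks. Reduce primers and polymerase if they inhibit, then choose whichever temperature reliably detects the least soy, probably 46–48 °C, although your primers may differ. Set your cut-off from fresh blanks and weak positives under those conditions.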